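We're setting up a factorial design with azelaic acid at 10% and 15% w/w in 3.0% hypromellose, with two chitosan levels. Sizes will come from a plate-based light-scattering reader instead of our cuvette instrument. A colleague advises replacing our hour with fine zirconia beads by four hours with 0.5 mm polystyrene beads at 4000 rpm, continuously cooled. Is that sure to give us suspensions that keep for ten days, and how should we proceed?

Fine zirconia milling typically leaves micron-sized needles once batches fall below about 400 nm, and a plate reader can miss them just as a cuvette instrument does.

Yes, your colleague's process keeps needles away for ten days at room temperature. At 40 °C, some batches still grow them.

Make the switch and accept coarser particles. Put every combination under the microscope at 200× and 500×, initially and after ten days sealed at both temperatures. Fail those with needles beyond 2 µm, then rank the passing combinations on size drift and redispersibility.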